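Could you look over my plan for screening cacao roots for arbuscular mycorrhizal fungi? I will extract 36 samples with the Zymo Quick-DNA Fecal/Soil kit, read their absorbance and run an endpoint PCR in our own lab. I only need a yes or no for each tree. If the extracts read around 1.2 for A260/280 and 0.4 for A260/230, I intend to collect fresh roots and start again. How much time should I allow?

Allow an afternoon for PCR before collecting anything. Kit extracts of mature, colonised Garnica coffee roots give the mycorrhizal band at ratios near 1.1 and 0.3. That isn't established for cacao, but if it carries over, you would be replacing usable DNA.

Run each extract undiluted and at 1:10, 1:50 and 1:250, with and without a spike of amplifiable target DNA to reveal inhibition. The spike alone must amplify, and a no-template control must stay blank. Keep every extract that gives the expected band unspiked, and use the dilution that worked.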